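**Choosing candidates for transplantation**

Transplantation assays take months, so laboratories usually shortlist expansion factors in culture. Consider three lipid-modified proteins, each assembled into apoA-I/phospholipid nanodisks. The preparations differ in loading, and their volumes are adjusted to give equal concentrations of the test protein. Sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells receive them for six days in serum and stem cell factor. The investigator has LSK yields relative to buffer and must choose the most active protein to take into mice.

A ranking against buffer may reward the preparation that delivers the most carrier. Poorly loaded stocks bring more lipid and apoA-I into the well, and disks without cargo can themselves increase total and LSK numbers. Unchanged β-catenin does not exclude this. Nor does HDL's suppression of progenitors in mutant mice or under LDL stimulation, which may reflect reversal of cholesterol-driven growth.

Before committing animals, rebuild the ranking as follows.

1. Give each candidate its own empty-disk control, matching lipid composition, lipid and apoA-I amounts, residual detergent and feeding times. Retain the buffer wells.
2. Record viable totals, and multiply each by the LSK fraction of viable cells.
3. Within each experiment, divide loaded-disk counts by their matched empty-disk counts. Rank proteins on this LSK ratio, using paired comparisons across experiments.
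4. Divide empty-disk counts by buffer counts to show the carrier's contribution at each dose. Support for the effect is limited, and its direction may change with dose or medium.

Carry the empty-disk group into the transplantation too, since surface phenotype cannot show whether either component expands functional stem cells.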